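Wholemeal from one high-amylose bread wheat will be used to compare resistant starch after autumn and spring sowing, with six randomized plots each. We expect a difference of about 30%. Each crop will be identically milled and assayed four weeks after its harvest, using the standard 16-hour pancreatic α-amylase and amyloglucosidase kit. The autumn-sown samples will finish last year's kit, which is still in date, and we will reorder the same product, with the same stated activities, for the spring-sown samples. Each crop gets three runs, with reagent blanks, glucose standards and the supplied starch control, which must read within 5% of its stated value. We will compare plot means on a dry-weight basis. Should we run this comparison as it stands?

The replication seems adequate. If plots vary by about 10%, six per treatment give a standard error near 6% for the difference, well below the expected 30%. Identical milling, equal time after harvest and dry-weight reporting deal with the main handling differences, and using plot means avoids counting repeat runs as replicates.

The crops will be assayed on different dates, but blanks and glucose standards cover the colour reaction, while three runs and the starch control should expose general incubation faults. The kit, however, changes exactly when the treatment does, so any lot effect will be read as a sowing effect. The question is whether matching stated activities and a passing control exclude that.

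Resistant starch is defined by what survives the digestion, so it depends on everything the enzymes do in those 16 hours. Pancreatic α-amylase in such kits is typically a crude preparation that also carries protease and lipase, and the stated amylase activity fixes neither. In wholemeal, starch granules are partly enclosed in protein and associated with lipid, so these side activities can alter how much starch the amylase reaches. An isolated starch control largely lacks that matrix. Two lots could therefore both read within 5% on the control while disagreeing by more on high-amylose wholemeal.

No such disagreement has been measured here, and it may be small. But nothing in the plan limits it, and a shift of even 10% would be a third of the expected effect. More plots or runs would not average it away. Removing it costs little, since a new kit is being bought anyway.

I would therefore support the comparison with one change. Order the new kit before the first assays, with enough from a single lot for both crops, and keep last year's kit for other work. The rest can run as planned.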